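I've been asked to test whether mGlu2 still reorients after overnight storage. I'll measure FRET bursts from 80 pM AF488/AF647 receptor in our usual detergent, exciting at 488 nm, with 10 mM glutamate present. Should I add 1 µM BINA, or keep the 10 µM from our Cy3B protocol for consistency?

Either way, I'm looking for a trace of target through a great deal of something else. Any colour or glow in the surroundings enters the same reading. Microbiologists meet this when bacteria lighten a wood-derived broth, cancelling the rise in optical density that would reveal their growth.

My surroundings contain BINA, which brightens the background at 488 nm, probably through fluorescence. Obscured bursts and distorted efficiencies could look like storage damage.

I'll therefore take 1 µM and leave 10 µM to the green-excited donors. The evidence is limited, but with saturating glutamate the smaller dose gives clear bursts and complete reorientation. Fresh and stored samples will both get it, from a tenfold weaker stock to preserve the solvent fraction, and I'll correct each channel using a BINA-containing blank.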